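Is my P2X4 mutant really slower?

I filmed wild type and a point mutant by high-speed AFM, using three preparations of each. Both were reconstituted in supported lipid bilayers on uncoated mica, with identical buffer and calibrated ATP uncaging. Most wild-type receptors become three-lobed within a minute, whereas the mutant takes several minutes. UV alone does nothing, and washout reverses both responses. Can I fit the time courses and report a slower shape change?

Yes, go ahead. A sluggish response casts doubt on the support when receptors are stuck tightly to a coating such as polylysine, which may restrain their subunits or sequester ATP. Yours sit in bilayers with no such coating, and wild type responds promptly there, so you have no reason to change surfaces.

Plot the three-lobed fraction against time after uncaging, fit each preparation separately, and compare the half-times with their uncertainty across preparations. Report that the mutant changes shape more slowly at the ATP concentration you tested.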